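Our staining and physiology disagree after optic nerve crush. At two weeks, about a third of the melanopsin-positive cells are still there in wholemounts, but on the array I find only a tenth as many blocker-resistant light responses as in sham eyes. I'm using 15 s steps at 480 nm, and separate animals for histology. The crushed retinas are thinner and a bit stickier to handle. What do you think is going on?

My best bet is that the array is missing survivors because the crushed retinas contact it poorly, although blockers can also hide cells with weak melanopsin responses. In order of likelihood:

1. Contact is worse. Stickiness suggests residual vitreous or a gliotic surface. Treat both groups with collagenase and hyaluronidase for 5 to 10 minutes, peel the vitreous, and hold the tissue down gently under dialysis membrane. Check that your weight actually reaches the thinner retina.

2. Survivors respond weakly. Injury can reduce melanopsin expression and excitability. Dark adapt for an hour, then try 60 s steps from about 10^12 to 10^15 photons/cm²/s, leaving at least five minutes between bright ones.

3. The denominators differ. Routine melanopsin staining favors M1 cells, which survive crush relatively well. Recording under blockers probably does too, but your sham counts may include some weakly stained subtypes. Count bright, OFF-stratifying M1 cells separately, and express both measures per square millimeter at matched eccentricity.

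4. Sorting loses the survivors. M1 spikes can shrink or stop through depolarization block in bright light, which matters more when M1 cells dominate. Inspect raw traces for a burst that dwindles, and check dimmer steps.

The quickest check is in your existing files. Compare spike amplitudes between groups, since unit counts will fall anyway. Uniformly small spikes or large silent patches suggest contact, while large spikes with late, weak responses suggest reduced sensitivity. Slow light responses in unsorted threshold crossings, without a matching unit, implicate sorting. Also remove duplicate axonal units, which could inflate the sham count.

Next time, photograph each retina on the array, then fix and stain that same piece, so you can ask what fraction of melanopsin cells over working electrodes responded. This also removes variation in crush severity between your cohorts. If it tears on lifting, stain the other half of that retina.

If stained cells still seem silent, targeted loose-patch recording in an Opn4 reporter line will test them independently of array contact. You could also look for weak responders before adding blockers, using cone-matched, rod-saturating steps of high and low melanopsin excitation. Extra late firing to the high step, without a matching onset difference, also marks a putative ipRGC. This may not work in every preparation, so check it in sham and melanopsin knockout retinas first.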